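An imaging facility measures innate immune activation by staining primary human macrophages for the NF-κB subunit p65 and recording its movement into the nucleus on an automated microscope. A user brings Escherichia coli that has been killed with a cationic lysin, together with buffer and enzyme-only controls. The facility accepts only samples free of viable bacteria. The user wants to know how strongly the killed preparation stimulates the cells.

Stimulate the macrophages with unfiltered lysate, after showing that 100 µL, plated with the lysin neutralized, yields no colonies overnight at 37°C. The reason follows from what reaches the cells.

Scale the nuclear signal so that vehicle equals 1. Let S be the increment from material that passes a 0.22 µm membrane, and A the increment from material that is retained, possibly as lysin-bound aggregates. Where responses add linearly, the intact sample gives U = 1 + S + A, while its filtrate gives F = 1 + S.

Subtraction gives A = U − F. Total activity above baseline is U − 1, so the share removed is (U − F) / (U − 1), which is meaningful only when U clearly exceeds 1.

When A dominates, F approaches 1 and a stimulating preparation looks inert. Using a microscope changes nothing, because the loss precedes detection. The same algebra applies to centrifugation.

Support for the aggregate model is limited, so determine A yourself. Image matched, resuspended portions at several dilutions, confirm macrophage viability, and report U as the result.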